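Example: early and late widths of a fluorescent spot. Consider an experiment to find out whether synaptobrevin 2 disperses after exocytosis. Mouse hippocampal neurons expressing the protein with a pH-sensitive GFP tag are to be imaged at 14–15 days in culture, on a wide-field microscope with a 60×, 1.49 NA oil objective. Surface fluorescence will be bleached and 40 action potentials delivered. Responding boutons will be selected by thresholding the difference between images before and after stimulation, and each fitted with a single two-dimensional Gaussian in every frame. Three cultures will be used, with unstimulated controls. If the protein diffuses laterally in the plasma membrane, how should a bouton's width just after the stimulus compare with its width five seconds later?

Just after stimulation, the spot consists mainly of newly exposed protein, since the earlier surface pool has been bleached and protein in acidic vesicles is quenched. Its width combines optical blur, roughly 0.2–0.3 µm at half maximum, with the distribution of fusion sites and any movement during the train. Subsequent free diffusion adds 2Dt to the variance along each axis.

One concern is that a selected spot could contain several neighbouring release sites. Their spacing would inflate the fitted width, but it is essentially fixed and contributes at both times. To produce or conceal a change, the sites would need to shift substantially in relative brightness, or lie so far apart that a single Gaussian fitted poorly. All are driven by the same stimulus, and obvious doublets can be excluded, so this chiefly affects absolute width and is unlikely to alter the direction of change.

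Another concern is that spreading might be too small to see, or already complete when the train ends. Even a modest illustrative coefficient of 0.02 µm²/s would add 0.2 µm² of variance in five seconds, compared with a rough starting variance of 0.05–0.1 µm². That is readily measurable. Faster diffusion within a confined bouton would reduce the remaining increase, but with a train lasting a few seconds, recently released protein should still be concentrated near its fusion sites at the first measurement.

The bouton's fluorescent spot should therefore be wider five seconds later than just after the stimulus, with a lower peak. Comparing squared widths within each bouton cancels the fixed contributions of optics and site spacing, while unstimulated recordings check for focus drift. Confinement may make the increase smaller than free diffusion predicts, but broadening remains the expected result.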